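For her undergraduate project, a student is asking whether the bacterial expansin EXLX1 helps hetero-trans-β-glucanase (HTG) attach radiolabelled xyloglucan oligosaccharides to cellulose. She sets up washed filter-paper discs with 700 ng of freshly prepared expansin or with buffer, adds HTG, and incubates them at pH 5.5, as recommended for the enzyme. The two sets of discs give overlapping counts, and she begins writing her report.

**What would a rushed conclusion get wrong?** It would call the expansin ineffective, although even active expansin gives insignificant stimulation at HTG's optimum.

**How should she choose the pH?** She should compare pH 4.5, 5.5, 6 and 6.8, picking the largest reproducible ratio of blank-corrected counts with and without expansin, provided counts clearly exceed background. Expect most stimulation at 4.5 and some at 6–6.8, though limited evidence makes checking necessary.

**How can she exclude a general protein effect?** She should include bovine serum albumin in every reaction, because genuine stimulation survives a large excess of it.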